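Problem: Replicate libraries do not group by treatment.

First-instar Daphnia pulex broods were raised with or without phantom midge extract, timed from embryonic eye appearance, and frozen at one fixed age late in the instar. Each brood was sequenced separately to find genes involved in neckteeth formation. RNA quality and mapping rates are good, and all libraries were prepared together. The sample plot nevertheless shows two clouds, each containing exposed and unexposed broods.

Late-instar collection points to molt sub-stages, which can separate same-age broods more strongly than cue does. If exposed broods trail, a direct comparison makes premolt genes look repressed.

Color the plot by kkv and nvd1, which both rise toward molting. If they distinguish the clouds, tabulate treatments per cloud and compare only inside clouds where both are replicated. Score phase as the first principal component of the markers' variance-stabilized counts, then run a likelihood-ratio test of `~ phase + treatment` versus `~ phase`. Unless scores overlap between treatments, cue and phase cannot be separated.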